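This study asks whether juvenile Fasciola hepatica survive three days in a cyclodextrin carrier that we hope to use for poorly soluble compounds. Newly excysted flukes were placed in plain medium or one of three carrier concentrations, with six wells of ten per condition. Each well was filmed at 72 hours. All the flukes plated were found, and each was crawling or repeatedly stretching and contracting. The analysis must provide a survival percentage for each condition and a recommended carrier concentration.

**Survival endpoint.** Survival will be scored directly from the films. Movement becomes an unreliable guide when motionless flukes are counted as dead, since paralysed juveniles can stay alive for days even at about a thousand times a drug's motility IC50. Such animals need an independent viability test. Here every fluke moved actively, which establishes that it was alive, and no staining is required.

**Calculation.** For each well, survival will be 100 × moving flukes / flukes plated. This gives 100% at 72 hours in all conditions. We will report the counts and the number of wells alongside the percentage. With no deaths, there is no lethal concentration to fit.

**Secondary endpoint.** Movement in each carrier well will be expressed as a percentage of the plain-medium mean at the same time point, because untreated activity changes during culture. Wells will be the replicates, and any decrease will be described as motility inhibition.

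**Decision.** We will recommend the lowest tested concentration that dissolves our compounds, provided it leaves movement close to control levels. The conclusion will cover 72 hours of exposure.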